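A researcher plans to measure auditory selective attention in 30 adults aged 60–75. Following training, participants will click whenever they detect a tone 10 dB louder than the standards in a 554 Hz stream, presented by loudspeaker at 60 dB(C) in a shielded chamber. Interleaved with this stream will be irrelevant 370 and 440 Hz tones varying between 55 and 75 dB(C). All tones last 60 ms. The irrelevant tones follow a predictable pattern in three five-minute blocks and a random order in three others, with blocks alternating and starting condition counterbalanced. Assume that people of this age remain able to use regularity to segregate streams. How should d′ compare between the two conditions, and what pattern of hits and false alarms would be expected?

A click in this task reports that a tone seemed both loud and part of the target stream. Your targets are about 70 dB(C), within the distractors' 55–75 dB(C) range, so simply responding to loud sounds would generate many false alarms. Good performance requires separating the 554 Hz tones from the rest, which is where regularity should help.

Hearing loss could limit performance if the tones were near threshold. However, age-related loss mainly affects high frequencies, and at 370–554 Hz most people this age should hear even the quietest tones by roughly 25 dB or more. The 10 dB increment is also well above ordinary discrimination thresholds, including for 60 ms tones. Both conditions use the same frequencies and level range in the same listeners, so audibility might lower an individual's overall score but is unlikely to create or erase the condition difference. Training should reveal anyone who cannot hear the targets.

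Predictability might instead just change willingness to click. That would move hits and false alarms in the same direction, with little change in d′. If regularity had no effect at all, both rates would be similar across conditions, since alternation and counterbalancing largely balance practice and fatigue.

Given your assumption, expect higher d′ with predictable distractors, probably by a modest amount. Hits should be more frequent, and false alarms, particularly after loud irrelevant tones, should be fewer or similar if already rare. That pattern would support the use of regularity to keep the irrelevant stream apart.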